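Seeing bacteria round up in lysozyme, one might declare their walls fully digested. Yet complexes purified from them can remain loaded with wall-binding proteins, probably held together by wall that the enzyme could not reach. Digesting after detergent extraction helps.

Cleanly cut peptides can be equally deceptive. Protein aggregated on beads gives fewer identifications after cool overnight digestion than after a rapid hot protocol, possibly because the interior stays buried. In both cases, the accessible portion seems to speak for the whole.

**Worked case**

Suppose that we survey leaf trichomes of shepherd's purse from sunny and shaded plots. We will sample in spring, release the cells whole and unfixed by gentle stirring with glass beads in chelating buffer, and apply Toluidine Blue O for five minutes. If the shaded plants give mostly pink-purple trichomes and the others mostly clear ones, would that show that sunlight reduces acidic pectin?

A short exposure is being used on specimens that may differ in how tightly they are sealed. Under those conditions, restricted entry can imitate scarcity. The dye replaces the enzymes, and pectin their buried substrate. If sun-grown trichomes are less permeable, we would underestimate their pectin and invent a chemical difference.

For this species, that is only a suspicion. In Arabidopsis, however, stirred trichomes need about an hour, whereas vortexed ones mostly colour in five minutes, probably because of injury. Try time, therefore, before heat or detergent. Stain both groups in 0.01% dye, in darkness at room temperature, for 5, 30, 60 and 120 minutes, including a vortexed control. If slow entry is responsible, the gap should narrow. Compare the plots only once staining has plateaued in both.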